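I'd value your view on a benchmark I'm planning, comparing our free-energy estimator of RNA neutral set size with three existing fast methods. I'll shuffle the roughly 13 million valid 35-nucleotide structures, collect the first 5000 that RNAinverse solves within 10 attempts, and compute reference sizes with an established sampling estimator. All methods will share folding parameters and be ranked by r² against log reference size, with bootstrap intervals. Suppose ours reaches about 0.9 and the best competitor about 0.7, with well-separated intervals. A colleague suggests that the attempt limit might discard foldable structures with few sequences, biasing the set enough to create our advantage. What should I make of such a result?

The attempt limit does favour structures that are easy to design, and these tend to have larger neutral sets. However, RNAinverse performs a guided search, so it can solve structures whose sequences are far too rare to find by chance. At 35 nucleotides, ten attempts should recover targets spanning many orders of magnitude in size. Many failures will be structures that no sequence adopts, which have no log size to predict anyway.

For the filter to create the advantage, the missed foldable structures would have to be numerous, and the new estimator would have to perform much worse on them than its competitors. The gap is large: about 10% of variance is unexplained, against 30%. All methods face the same structures, parameters and reference, and selection does not use any method's prediction error. Trimming the low end can change every r², and a search based on folding energies could slightly favour an energy-based estimator, but nothing given suggests an effect approaching a threefold difference in residual variance.

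The result should be read as a real advantage in predicting log neutral set size for readily designable 35-nucleotide structures. The attempt limit should be reported because it leaves the very rarest folds less well tested, but it is an unlikely explanation for the ranking.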